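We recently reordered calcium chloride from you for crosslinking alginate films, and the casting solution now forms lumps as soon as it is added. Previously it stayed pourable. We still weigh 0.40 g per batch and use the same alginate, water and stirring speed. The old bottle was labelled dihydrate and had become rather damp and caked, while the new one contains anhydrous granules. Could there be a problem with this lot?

The lot is very probably fine. The change from dihydrate to anhydrous means that the same 0.40 g now supplies about 32% more calcium, and the real increase is larger because your old material had absorbed water. That is easily enough to turn a pourable alginate solution lumpy.

For your next batch:

- Use 0.30 g of anhydrous, which matches 0.40 g of fresh dihydrate. Since the old bottle was damp, your true equivalent is probably lower, so run small trials corresponding to 0.24, 0.27 and 0.30 g per batch.
- Dissolve it completely in some of the batch water, to about 1 to 2%, and let it cool. Granules added directly gel the alginate around themselves.
- Add that solution dropwise into the vortex, so that calcium never builds up in one spot.

If you still have the old bottle and need to match earlier films closely, an EDTA titration of a solution from each will give you the exact conversion. Should lumps persist at the lower doses, you can cast without calcium and dip the dried films in a 2% solution for a few minutes, although their properties will differ somewhat. If the material still behaves differently at matched calcium concentration, send us the lot number and we will investigate.

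Keep the new bottle tightly closed, or make up a stock solution, as anhydrous granules take up moisture quickly.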